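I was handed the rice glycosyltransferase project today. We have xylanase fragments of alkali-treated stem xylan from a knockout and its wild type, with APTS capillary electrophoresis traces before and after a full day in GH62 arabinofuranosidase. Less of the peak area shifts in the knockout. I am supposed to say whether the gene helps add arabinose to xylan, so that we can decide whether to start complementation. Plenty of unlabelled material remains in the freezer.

Most people would equate shifted area with arabinose-bearing fragments and conclude that the knockout has fewer. But that assumes GH62 reaches every arabinose with a suitable linkage. It can fail when the xylose next door bears another arabinose or a glucuronic acid, possibly for lack of room. My knockout might have just as much arabinose, packed more closely. A longer digest would not settle this, since the resistance can be outright. I need GH51, which can remove those crowded residues.

First, I will list the candidate side chains for each peak, noting linkage, any cap, and what sits on both neighbouring xyloses. Wherever a neighbour is occupied, I will predict no GH62 shift and little free arabinose.

Second, I will try our enzymes on known isolated and adjacent substitutions. The evidence is narrow and qualitative, and other labs report mixed results, so ours may behave differently.

Third, and most importantly, I will digest separate aliquots of each genotype with GH62 and GH51. An isolated-arabinose control will expose a dead enzyme. I will judge shifts against undigested material, because branched fragments do not migrate by sugar count.

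Fourth, I will read the digests together. A peak that responds to both probably has isolated arabinose, while one that responds only to GH51 probably has crowded arabinose. If neither works, arabinose may be absent or capped. I will then try a GH3 xylosidase known to remove xylose caps, remembering that crowding could stop it too.

Fifth, I will check fully debranched products against linear standards and send the decisive fragments for tandem mass spectrometry or NMR. Resistance cannot prove a position or linkage.

If peaks sensitive only to GH51 make up the knockout's shortfall, I should suspect altered spacing. If the shortfall survives counting crowded and capped fragments, reduced arabinose addition becomes a reasonable hypothesis to take into complementation.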